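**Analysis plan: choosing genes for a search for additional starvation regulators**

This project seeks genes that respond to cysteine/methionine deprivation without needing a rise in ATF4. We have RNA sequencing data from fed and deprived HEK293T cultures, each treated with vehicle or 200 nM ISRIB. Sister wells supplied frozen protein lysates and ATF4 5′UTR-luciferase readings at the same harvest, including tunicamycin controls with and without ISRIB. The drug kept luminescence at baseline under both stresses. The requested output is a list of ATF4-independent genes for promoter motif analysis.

**Protein measurement comes first.** Calling every ISRIB-resistant gene ATF4-independent assumes that ATF4 induction was abolished. Under this deprivation, the weakly induced reporter can reach baseline while the protein stays partly elevated, even if both are blocked under tunicamycin. True ATF4 targets could then enter our list. The size of this effect is not established, so we will blot the frozen lysates before classifying genes.

**Each assay gets its own estimate.** After inspecting fold induction, we will compute (deprived − deprived with ISRIB)/(deprived − fed) for luminescence and for loading-corrected ATF4 bands. We will report both and treat an estimate as indeterminate if its denominator is near replicate error. A blocked tunicamycin response will confirm drug activity.

**The blot governs the gene list.** If ATF4 remains above fed levels, genes that stay induced will be labeled only as ISRIB-resistant. They will need testing in ATF4-depleted cells before entering the motif search as independent genes. If the protein is convincingly at baseline, they can proceed as candidates that do not require its induction.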